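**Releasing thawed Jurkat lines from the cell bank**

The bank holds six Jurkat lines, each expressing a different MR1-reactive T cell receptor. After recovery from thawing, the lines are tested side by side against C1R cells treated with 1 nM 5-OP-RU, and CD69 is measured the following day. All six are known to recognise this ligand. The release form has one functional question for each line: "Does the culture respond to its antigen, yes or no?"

Use the standard overnight incubation for this test. Long cocultures cause trouble when receptors are being ranked, because a weaker one has time to reach the same CD69 plateau as a stronger one. Such comparisons are read at around 4 hours. The release form asks only whether a response exists, and a slow response answers that as well as a fast one.

1. **Stain a sample of each culture for CD3.** Loss of surface receptor is worth discovering before you set up the plate.
2. **Prepare C1R cells with 1 nM 5-OP-RU or with vehicle alone.** The vehicle wells reveal any activation caused by the presenting cells themselves.
3. **Add 100,000 Jurkat cells to 50,000 C1R cells, using three wells per condition.** Replication prevents one pipetting error from deciding the outcome.
4. **Include the receptor-negative parent line.** It should stay at background, confirming that activation depends on the receptor.
5. **Seed each banked line onto plate-bound anti-CD3.** This helps distinguish a failure of recognition from a general failure to signal.
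6. **Leave the whole plate for about 20 hours.** This gives slow responders time to become clearly detectable.
7. **Stain with a viability dye and antibodies to CD69, CD3 and CD20.** Keep live CD20-negative events, since dead cells and C1R cells would distort the measurement.
8. **Judge each line against its own vehicle wells.** Mark "yes" if CD69 intensity and the positive fraction rise clearly across replicates. Baselines differ, so another line is not a suitable reference.
9. **Investigate failures before discarding cells.** If anti-CD3 works, repeat with fresh ligand and presenting cells. If it also fails, check the coating and thaw another vial.

Release every culture marked "yes". The signed form certifies that the line responds to antigen and makes no statement about relative sensitivity.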